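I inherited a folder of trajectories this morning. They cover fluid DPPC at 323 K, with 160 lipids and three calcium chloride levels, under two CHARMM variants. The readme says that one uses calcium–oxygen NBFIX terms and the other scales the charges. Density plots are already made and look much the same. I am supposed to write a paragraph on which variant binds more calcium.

Those NBFIX terms act at contact distance. They can keep calcium off the oxygens while it lingers, hydrated, at the same depth, so these plots could hide much weaker binding.

I'll count each ion once if it is within 0.325 nm of any phosphate or carbonyl oxygen, average over frames, and divide by 160. My horizontal axis will be bulk concentration, from the mid-water ion-to-water ratio times 55.5 M. If we move on to phosphatidylserine, I'll need its carboxylate oxygens as well, and I can't assume that NBFIX stays weaker.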